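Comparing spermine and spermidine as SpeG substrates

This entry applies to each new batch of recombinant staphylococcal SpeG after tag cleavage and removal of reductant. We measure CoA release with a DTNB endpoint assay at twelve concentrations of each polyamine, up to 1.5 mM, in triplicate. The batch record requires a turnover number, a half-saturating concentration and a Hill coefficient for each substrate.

SpeG rates can depend on what the enzyme encountered before the reaction began. Polyamine binds between its subunits and may prime it, so adding polyamine-free enzyme last can understate efficiency on the order of a thousandfold.

1. Store enzyme at 100 µg/mL with 4 mM test polyamine, and make the 40× stock with 0.4 mM, so that it never meets plain buffer.
2. Dilute twentyfold into twice each final polyamine concentration. Count the 10 µM final carryover, which matters at the lowest points.
3. Pre-incubate 50 µL portions. The required time is unknown, so increase it until rates are stable.
4. Start with 50 µL of 2 mM acetyl-CoA, so that priming precedes catalysis. Quench within five minutes at 22°C, aiming for 10% consumption to approximate initial rates.
5. Fit the Hill equation with n free and fixed at 1. Expect half-saturation at tens of micromolar, hyperbolic spermine curves and n around 2 for spermidine. Sigmoidal spermine curves warrant a handling check.
6. Include matched unprimed wells and record the addition order, because priming alone may not explain the entire gain.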